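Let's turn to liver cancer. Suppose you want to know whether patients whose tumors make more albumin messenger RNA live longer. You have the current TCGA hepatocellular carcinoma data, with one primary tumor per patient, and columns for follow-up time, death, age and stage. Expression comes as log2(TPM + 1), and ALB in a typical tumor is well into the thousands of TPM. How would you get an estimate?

Before modeling any single gene, ask how much signal lies behind its values. When a transcript is down around 1 TPM or lower, there are few reads, and the software's decisions about where they belong can change who looks high and who looks low. In that setting you would obtain two quantifications, measure their agreement, and fit the same standardized survival model to the same people with each.

Now look at albumin. We have thousands of TPM. A handful of reads assigned elsewhere will hardly move anyone, so that reason for a second analysis is absent, and we can use the release we have.

The values are already logged. Subtract their mean and divide by their standard deviation. Put that continuous score into a Cox model with age and stage, and check proportional hazards. Then report the hazard ratio per standard deviation, its confidence interval, and the data release. A ratio below one would mean that higher albumin expression goes with a lower hazard of death.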